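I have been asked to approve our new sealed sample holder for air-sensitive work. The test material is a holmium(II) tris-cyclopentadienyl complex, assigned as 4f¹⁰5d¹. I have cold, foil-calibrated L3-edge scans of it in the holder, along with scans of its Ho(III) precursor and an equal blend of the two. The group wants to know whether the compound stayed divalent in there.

My instinct is to compare peak positions, but a 5d electron buys me only about 0.5 eV, so I could reject a good holder. I need the rising edge instead. I will normalize all three spectra and take second derivatives with one grid and the same light smoothing. The precursor should have an extra minimum near 8073 eV, some 2–3 eV below its main peak, and the blend a shallower one. If both show it and my sample, at similar noise, does not, I can write "predominantly divalent". I cannot attach a percentage.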